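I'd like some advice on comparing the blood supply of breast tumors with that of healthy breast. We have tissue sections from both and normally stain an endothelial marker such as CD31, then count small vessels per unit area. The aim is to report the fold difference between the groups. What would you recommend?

Stain each section for both CD36 and CD31. Normal lobular capillaries frequently show only CD36, while carcinoma vessels mainly show CD31, so your usual count could inflate the fold difference. Adding vWF won't close that gap. Experience differs among labs, so verify your CD36-only profiles through laminin sheaths, single-file red cells, and continuity with CD31-positive vessels. Then count validated vessels with either marker once each, ignoring fat cells and treating pericytes as part of their vessel. Divide by area, keeping lobular, interlobular, and tumor stroma separate.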